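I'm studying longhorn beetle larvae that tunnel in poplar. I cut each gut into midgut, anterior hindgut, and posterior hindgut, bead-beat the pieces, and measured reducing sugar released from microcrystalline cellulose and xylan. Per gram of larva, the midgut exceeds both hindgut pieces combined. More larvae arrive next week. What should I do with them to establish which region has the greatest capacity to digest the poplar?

Each reading arose from two enzyme pools mixed by bead beating: one among the poplar particles and one in the gut wall. The midgut's wall pool can be much the larger, yet it probably never contacts wood.

Next week, open each piece in cold buffer, cutting the peritrophic membrane too, and collect everything inside before disruption. Assay walls and contents separately at the region's pH, counting both soluble and detergent-extracted particle activity. Compare midgut contents with combined hindgut contents per gram of larva. Your ranking could flip, but evidence across species is sparse, so let these fractions decide.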